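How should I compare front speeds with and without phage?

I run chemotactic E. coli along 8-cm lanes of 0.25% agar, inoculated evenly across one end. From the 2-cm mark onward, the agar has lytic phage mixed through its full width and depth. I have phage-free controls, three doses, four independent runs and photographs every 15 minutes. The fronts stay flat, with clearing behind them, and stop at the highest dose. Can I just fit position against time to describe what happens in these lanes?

Your phage fills the whole cross-section of the lane, so every part of the front meets it together. That makes your ordinary analysis appropriate.

Trouble arises when a local spot of phage kills one stretch of a chemotactic front and leaves healthy stretches beside it. Attractant remains in the gap and steers those flanks inward. A sector that appears to widen indefinitely in a small dish can then close to a thin infected trail, and seeing this takes a much larger plate. You have neither a gap nor spared flanks, as your flat fronts confirm, so go ahead as follows.

1. Calibrate the images in millimeters and set the start of the phage region as position zero.
2. Average intensity across each lane to obtain one profile per photograph.
3. Locate the leading edge with the same threshold rule in every lane. Inspect a few images to make sure you are following the advancing cells and not the clearing behind them.
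4. Plot position against time for each lane. Check that treated and control lanes move at similar speeds before reaching position zero.
5. Fit a slope over the approximately linear portion beyond that point, excluding frames near the end wall. If a front keeps slowing, report its displacement over a fixed interval instead.
6. For fronts that halt, report the stopping position and how long you watched afterward. Do not average the moving and stationary periods into one speed.
7. Divide each fitted speed by that of the control from the same run. Plot the four ratios at each applicable dose with their mean and confidence interval, treating runs as the replicates.

State the agar concentration, temperature, doses and observation period with your results. The photographs you already have are sufficient for this comparison.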